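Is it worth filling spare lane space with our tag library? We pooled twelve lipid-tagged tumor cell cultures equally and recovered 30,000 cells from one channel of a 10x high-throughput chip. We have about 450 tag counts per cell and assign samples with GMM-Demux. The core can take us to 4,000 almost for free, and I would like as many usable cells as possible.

You could end up with fewer. Although GMM-Demux refits its thresholds, its accuracy can peak and then decline with depth as real singlets get called doublets. HTODemux shares this weakness. You are well above the roughly 100 counts most callers need, so unless your tags are noisy, run CellBouncer's demux_tags or deMULTIplex2 on what you have.

First get a target that ignores tag counts. Your chip produces about 0.4% doublets per 1,000 recovered cells, giving D = 12%. Tags expose only mixed-sample pairs, so multiply by 1 − Σp², with p being each culture's share. You should see about 11%.

Nobody has established a universal best depth, and the evidence is limited. Subsample your reads to 0.1%, 1%, 10% and 50%, three times each, and run both old and new callers on identical barcodes, including at full depth. A rise beyond 11% suggests overcalling. Repeat this if you resequence.

Be equally suspicious of far fewer doublets or many unassigned cells. Both hashSolo and relaxed hashedDrops can miss doublets, and default hashedDrops can reject good singlets.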